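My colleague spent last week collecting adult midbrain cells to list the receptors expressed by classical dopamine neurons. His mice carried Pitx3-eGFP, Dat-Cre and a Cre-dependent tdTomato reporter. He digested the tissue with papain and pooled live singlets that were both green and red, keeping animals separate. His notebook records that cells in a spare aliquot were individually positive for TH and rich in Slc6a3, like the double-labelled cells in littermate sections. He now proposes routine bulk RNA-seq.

The usual approach is to pool reporter-positive cells and call them dopamine neurons, which is flawed when Pitx3-eGFP is the sole label. That reporter also lights up Dat-low neurons, around half of them non-dopaminergic. Although they form only about a tenth of labelled cells in the brain, they can outnumber the rest after adult dissociation and sorting. How far this happens in any given preparation is uncertain, but their receptors could end up on the wrong list.

Here, however, a cell had to be red as well as green to enter the tube. Dat-Cre labelling largely spares the unwanted population, so those cells were left outside the gate however well they survived. His aliquot and sections already confirm the identity of what he collected.

He should proceed as proposed, making one library per mouse, applying standard quality checks and normalisation, and listing receptors detected consistently across animals. He needs no extra purification or correction for Dat-low cells. His methods should give the gate and define the population as classical, Dat-high dopamine neurons.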